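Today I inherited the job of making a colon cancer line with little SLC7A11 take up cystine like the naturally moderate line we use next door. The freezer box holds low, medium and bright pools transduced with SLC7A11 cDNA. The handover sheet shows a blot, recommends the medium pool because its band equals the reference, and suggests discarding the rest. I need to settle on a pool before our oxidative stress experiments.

What I need to reproduce is transport, and this blot only tells me how much protein is present. SLC7A11 needs SLC3A2 to get to the surface, where other transporters also depend on that partner. That competition is probably why added copies tend to accomplish less than native ones, even at medium expression. So I expect the recommended pool to fall short, and the bright pool could be the one I want. I am keeping everything.

I will run all three pools, the parent and the reference in one [14C]cystine assay, with a linear-range incubation and erastin controls. The cells must be untreated, since peroxide itself raises uptake. I will subtract background, divide by cell number and express everything relative to the parent.

Whichever pool matches the reference earns the label "moderate", whatever its band looks like. If none does, I will sort more levels. Then I will compare its peroxide response with the reference's.

I cannot guess the gap, as it is known only from a few tagged lines. Uptake per milligram divided by normalised band intensity will show me ours.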